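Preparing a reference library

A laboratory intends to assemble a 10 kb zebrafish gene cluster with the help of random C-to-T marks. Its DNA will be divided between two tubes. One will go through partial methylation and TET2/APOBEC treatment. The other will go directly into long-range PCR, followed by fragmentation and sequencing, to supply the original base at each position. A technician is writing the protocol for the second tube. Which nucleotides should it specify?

The reference protocol should specify the four standard dNTPs, at the concentrations recommended for the polymerase.

A different mix matters when a long template has already been marked by TET2/APOBEC conversion. At around 10 kb, those templates amplify poorly or not at all with standard nucleotides, although they amplify efficiently when 5-methyl-dCTP is supplied. The effect is known from a passing observation at one human locus, and its cause has not been identified. It is worth testing in a matched pair of reactions when the protocol for the first tube is written.

The second tube shares the target and its length, but its DNA never meets the conversion enzymes. Amplifying it is an ordinary long-range PCR. There is no pattern to create and no converted template to recover, so the methylated nucleotide has no established advantage. It would also introduce an open question about fidelity into a library intended to report the true bases.

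The technician should use a proofreading long-range polymerase with standard dNTPs, confirm the 10 kb band on a gel, and then fragment and sequence the product as usual.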